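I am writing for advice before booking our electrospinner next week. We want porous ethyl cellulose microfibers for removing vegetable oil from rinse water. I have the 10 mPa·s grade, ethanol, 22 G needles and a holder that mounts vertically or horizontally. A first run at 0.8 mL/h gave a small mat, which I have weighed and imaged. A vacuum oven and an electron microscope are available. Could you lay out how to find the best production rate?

Most people start near 1 mL/h, turn the pump up until the jet misbehaves around 10 mL/h, and call that the maximum. For your material, this can forfeit roughly a hundredfold in output, because stability returns at much higher flow. At 100–150 mL/h, expect the cone to pull inside the needle and emit a steady jet. The deposit should be porous microfibers without beads, more consistent in width than slow-spun ones.

First, make a 20% solution in 8:2 ethanol/water by weight. Set 15 kV and a 20 cm gap, at about 25 °C and 40% humidity. Point the needle down, since horizontal spinning can cause clumping at intermediate feeds. You need no sheath liquid.

Second, put the rig in a fume hood with its collector grounded, as ethanol release will be heavy. Verify that the pump keeps delivering under load. Back pressure may stop it above 150 mL/h.

Third, and most important, run all of 1, 10, 30, 60, 100 and 150 mL/h. Clogging at 10 and interrupted jetting at 30 or 60 are no reason to stop, and neither is losing sight of the cone.

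Fourth, gather ten minutes of fiber per rate, vacuum-dry it and weigh it. Calculate yield as m/(Q × t × c), where m is dry grams, Q is mL/h, t is hours and c is grams of polymer per mL of solution. The walls may take about half at middling rates and less at the top.

Fifth, image each sample for beads and diameter. Freeze some fibers in liquid nitrogen and cut them to expose their pores.

Finally, select the highest feed that gives steady spinning and separate, bead-free fibers every time. Expect about triple the surface area, at some cost in strength. The evidence covers only one formulation and instrument, so repeat this screen for any new grade or solvent.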